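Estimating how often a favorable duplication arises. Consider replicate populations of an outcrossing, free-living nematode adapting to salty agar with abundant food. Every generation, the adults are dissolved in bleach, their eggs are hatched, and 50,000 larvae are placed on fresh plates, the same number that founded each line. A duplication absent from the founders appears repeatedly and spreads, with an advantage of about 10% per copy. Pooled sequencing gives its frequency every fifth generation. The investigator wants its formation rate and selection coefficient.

A frequency trajectory carries information about selection mainly in its steepness, and about formation rate mainly in when the rise begins. A model that misrepresents the population's timing can therefore fit well and still give the wrong rate. This happens when Wright–Fisher is applied to strong selection in chemostats, where generations overlap, growth depends on a limiting nutrient and cultures pass through a start-up phase. The rate can then come out severalfold too high.

The nematodes, however, are replaced completely each generation by a fixed number of well-fed offspring. That is the life cycle Wright–Fisher describes, so the standard analysis is appropriate.

1. Set the effective population size, Nₑ, preferably from drift at neutral markers, since it may be well below the census count. Start the duplication frequency, p, at zero.

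2. In each generation, introduce new copies at rate μ, giving p₁ = p + μ(1 − p).

3. Apply selection. If each copy multiplies fitness by 1 + s, then p₂ = p₁(1 + s)/(1 + sp₁). Use separate genotype fitnesses if dominance is suspected.

4. Draw the next generation's copy count from a binomial distribution with 2Nₑ trials and probability p₂, and divide by 2Nₑ. Add sampling noise at the sequenced generations.

5. Infer μ and s for each line under broad log-uniform priors. One way is to train a neural posterior estimator on 10,000–100,000 simulated trajectories, repeating with a fresh set to confirm stability.

6. Compare trajectories simulated from the posterior with the observations, and test sensitivity to Nₑ and to competing beneficial mutations.

Report both estimates with their credible intervals. The interval for μ may be wide, because the arrival of the first successful duplication is a matter of chance. There is no reason to build a nutrient-flow simulator for these populations or to scale the fitted rate downward.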